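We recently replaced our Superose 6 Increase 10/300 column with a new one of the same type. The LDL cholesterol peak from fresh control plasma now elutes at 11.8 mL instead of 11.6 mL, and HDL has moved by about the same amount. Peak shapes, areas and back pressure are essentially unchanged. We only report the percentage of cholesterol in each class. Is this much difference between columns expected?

Yes, that's expected. A shift of 0.2 mL is less than 1% of the roughly 24 mL bed volume, and small differences in packing, resin lot or connecting tubing can easily produce it. LDL and HDL have moved together, with unchanged shapes, areas and pressure, so the separation is working as before.

The one thing to check is how you set the boundaries between classes. If you integrate from valley to valley, your percentages should carry over as they are. If you use fixed volumes or times, move the windows 0.2 mL later, which is 0.4 minutes at 0.5 mL/min, and check the VLDL boundary against the new trace. Otherwise, a little of each peak's tail could be counted in the next class. If you collect fractions, the shift is less than half of a 0.5 mL tube, and starting collection 0.2 mL later will keep your familiar tube numbers.

Then calculate the percentages for the control run you already have. If they fall within your usual range, carry on with samples, with no correction factor or reruns. Record the column lot, the changeover date and 11.8 mL as the new LDL reference position, and keep this trace as your baseline for judging the column as it ages.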